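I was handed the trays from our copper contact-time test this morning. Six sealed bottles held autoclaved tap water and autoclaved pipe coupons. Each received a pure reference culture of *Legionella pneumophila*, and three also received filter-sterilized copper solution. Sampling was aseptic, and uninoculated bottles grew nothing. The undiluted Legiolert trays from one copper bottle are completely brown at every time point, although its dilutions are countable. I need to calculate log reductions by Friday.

That persistently brown set makes me pause. In real plumbing, another bacterium can settle at one outlet and fill its trays on every visit, imitating *L. pneumophila* that survives treatment. With samples like those, I would run species-specific PCR on random positive wells from each tray before believing the counts.

However, that problem needs a second organism. Our water, coupons and copper solution were sterile, the inoculum was pure, and the uninoculated bottles give no hint of contamination. The only thing there to grow is the strain we added, so I can read the wells as usual without identifying their contents.

I will count the large and small positive wells in the countable trays, look up the most probable number, and multiply by the dilution factor. Full trays supply only lower bounds. For each bottle, the log reduction is log10(starting concentration/concentration at that time), which I will compare with the untreated bottles. The high bottle stays in the analysis, and I will check its dosing record and pH.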